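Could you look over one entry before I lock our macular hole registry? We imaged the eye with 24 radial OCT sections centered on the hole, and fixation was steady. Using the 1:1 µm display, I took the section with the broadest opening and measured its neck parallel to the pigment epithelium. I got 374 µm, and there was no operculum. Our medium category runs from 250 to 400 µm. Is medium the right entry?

The usual approach is to measure the broadest section and read off the category, and its flaw appears when all the sections are horizontal. Holes are often oval and are mostly widest along some other meridian, so a standard raster tends to fall short by around 50 µm. Had your 374 µm come from such a raster, I would have called the hole probably large.

Your sections were radial and centered, however, so that flaw does not apply. They sampled the hole every 7.5 degrees, and by choosing the broadest you have already found its widest meridian. The narrowest gap in that section is the minimum linear diameter. Adding a correction would compensate for width that you never missed and push the hole into the wrong category.

Go ahead as you intended. Enter 374 µm unchanged, select medium, and record the scan pattern so that later users know how the number was obtained. This eye needs no further imaging for sizing, and you can lock the entry.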